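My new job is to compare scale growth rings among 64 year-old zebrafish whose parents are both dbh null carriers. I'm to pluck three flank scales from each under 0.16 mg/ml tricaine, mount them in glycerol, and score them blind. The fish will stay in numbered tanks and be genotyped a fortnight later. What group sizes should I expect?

On paper I get 16 wild types, 32 heterozygotes and 16 homozygotes. But working blind means that I'll be dosing mutants as though they were ordinary fish, and learning their identities only if they last. Any genotype that handles the drug badly will be underrepresented, and its deaths will look like scattered bad luck.

I couldn't have guessed it from their normal development, but adult dbh homozygotes are such a genotype. They often die after 0.16 mg/ml tricaine, by an unknown mechanism. I should therefore expect the first two groups to be intact and the third depleted, leaving slides with no genotype attached. I can't put a figure on the loss.

To keep my 16 or so, I'll give all 64 fish 0.08 mg/ml, both for plucking and for the later clip. A 200 ml bath takes 4 ml of buffered 4 mg/ml stock. This is one laboratory's working dose for clipping, so I'll confirm that each fish ignores a tail pinch, pluck quickly, and return it directly to clean water. Any fish found dead that day or afterward gets genotyped too.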